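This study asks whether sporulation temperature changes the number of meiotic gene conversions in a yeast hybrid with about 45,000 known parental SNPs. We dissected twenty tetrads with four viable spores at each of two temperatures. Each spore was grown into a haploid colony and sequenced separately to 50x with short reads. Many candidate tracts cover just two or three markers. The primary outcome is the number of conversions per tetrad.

Short tracts will be retained in the primary analysis. They would be suspect if inferred from homozygous calls in a diploid, where neighboring heterozygous sites can be miscalled together. That setting warrants a default minimum of ten SNPs, calibrated against spores. Here every genotype already comes from a haploid spore, with one allele per site and no heterozygote to overlook. A ten-SNP minimum would discard many real conversions.

The analysis will follow standard tetrad practice.

1. We will retain uniquely mapped markers that are confidently called in all four spores, masking repeats and sites with mixed reads or abnormal depth.
2. We will verify that each tetrad segregates 2:2 at the great majority of markers.
3. We will call conversion tracts from consecutive markers segregating 3:1 toward the same parent, including well-supported single markers.
4. We will use flanking markers to determine whether each tract accompanies a crossover.
5. We will compare counts between temperatures, treating the tetrad as the replicate and using the same marker set throughout.

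Totals will be described as detectable conversions, since events falling between markers leave no trace.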